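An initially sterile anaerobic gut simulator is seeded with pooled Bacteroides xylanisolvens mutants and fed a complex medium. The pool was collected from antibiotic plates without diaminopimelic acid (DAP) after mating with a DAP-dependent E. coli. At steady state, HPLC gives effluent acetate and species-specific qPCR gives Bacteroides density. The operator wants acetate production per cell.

Start with the mass balance. For dilution rate D and outlet-minus-feed acetate concentration ΔC, net production is DΔC. One species at density B gives a per-cell rate q = DΔC/B.

However, the donor usually withstands the antibiotic and may survive DAP starvation. If it establishes at density E with net rate r, then DΔC = qB + rE. The simple estimate therefore equals q + rE/B. Bacteroides qPCR measures only B, so the error is invisible, and its size cannot be predicted beforehand.

We must therefore measure E. Incubate the outgrown seed aerobically on plates with and without DAP. Zero colonies from N cells has probability exp(−fN) for culturable donor fraction f. Setting this to 0.05 gives an upper limit near 3/N.

Rarer survivors could still multiply, so also shotgun-sequence the effluent with sterile-medium, extraction-blank and donor-spiked controls. Confirm hits using donor markers and culture. E is the donor's genome-size-corrected read share times the total flow cytometry count per volume.

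If E is undetectable, report q with that detection limit. Otherwise, report both densities and obtain q from a donor-free run, since interaction may change q itself.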